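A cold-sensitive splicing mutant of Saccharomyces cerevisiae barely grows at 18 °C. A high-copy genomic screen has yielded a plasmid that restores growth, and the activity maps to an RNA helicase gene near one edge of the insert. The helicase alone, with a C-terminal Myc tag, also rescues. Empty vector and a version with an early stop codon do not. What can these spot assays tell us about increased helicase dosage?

Begin with how the library was made. Genomic DNA was broken without regard to gene boundaries, so a fragment can end before a stop codon. The ribosome then continues into the vector and adds foreign residues. Such a plasmid changes two things: the amount of protein and its terminus.

The Myc construct changes the same two things. Both plasmids would therefore rescue whether extra normal helicase is enough or an altered end is required. Empty vector and the early stop remove the extra protein altogether, and a blot shows only that it is made. Separating the explanations requires extra helicase with its natural end, which leads to this procedure.

1. Sequence both insert–vector junctions and check for the native start and stop. Translate any frame entering the vector to its first stop, listing residues lost and gained. Even a nearly complete gene counts as mutant.

2. Clone the full-length, untagged gene from wild-type DNA into the same vector, with its native promoter and 3′ UTR.

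3. Spot it with the library plasmid, Myc construct, and empty vector on shared plates, since medium can affect suppression. This is the decisive test, and comparable rescue supports ordinary dosage suppression.

4. If it fails, rebuild the exact library variant and a full-length version with an unrelated tail, holding promoter and 3′ UTR constant.

5. If both rescue, an altered terminus matters but no particular tail is needed. If only the library variant rescues, test truncation and extension separately. If the rebuilt variant fails, revisit the remaining insert and any missing regulatory sequences.

6. Introduce known helicase-inactivating substitutions into a suppressing construct and the original plasmid. Lost rescue with preserved protein levels shows that catalysis is also required.

Report the precise allele that works. Evidence on how often altered ends cause suppression is thin, and the mechanism is unknown, so let step 3 decide for this gene.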